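A challenge often loses force with exposure, probably because living things adjust.

Ammonium chloride, which neutralises acidic cell compartments, can sharply cut a virus's yield when added midway through infection, yet leave it normal when present throughout. The cells possibly compensate, although the sudden addition may itself do harm.

Likewise, flies given weak electrical pulses can withstand stronger ones that would make fresh flies seize, possibly because their nerve endings run short of transmitter vesicles. Genotypes are affected unequally, so the schedule distorts comparisons.

**Exercise**

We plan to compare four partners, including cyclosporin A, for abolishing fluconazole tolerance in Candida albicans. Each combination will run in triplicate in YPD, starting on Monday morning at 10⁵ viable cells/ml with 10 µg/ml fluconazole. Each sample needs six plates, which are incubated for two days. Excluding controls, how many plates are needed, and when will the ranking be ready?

**Solution**

Both answers depend on how long exposure must run. The yeast, like the pretreated cells and flies, may become less responsive, and unequally across treatments, so stopping early could reward a temporary effect. Here, though, the long-exposed state is the one we care about.

For unknown reasons, cyclosporin A cultures can regrow by 72 h, while an equally good partner at 24 h keeps counts at the detection limit. Rank by net kill at 72 h. Sampling twelve cultures at 0, 24, 48 and 72 h takes 288 plates, and Thursday's plates give the ranking on Saturday.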